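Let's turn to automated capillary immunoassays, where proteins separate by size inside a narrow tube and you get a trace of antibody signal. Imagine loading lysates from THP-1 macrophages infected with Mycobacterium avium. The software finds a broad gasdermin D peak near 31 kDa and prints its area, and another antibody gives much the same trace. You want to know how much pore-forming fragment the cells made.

That peak may hide two fragments. Mycobacteria-infected THP-1 cells can make a closely spaced pair, both visible to both antibodies, with only the larger matching the pore former. The evidence is slim and comes from gels, so check directly. In the same run, include THP-1 cells treated with LPS and then nigericin, which generates the canonical fragment. Integrate only the peak that migrates with it. If your capillaries cannot separate species 1–2 kDa apart, move to a 12% gel. Otherwise, two equal fragments will read as twice the true amount.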